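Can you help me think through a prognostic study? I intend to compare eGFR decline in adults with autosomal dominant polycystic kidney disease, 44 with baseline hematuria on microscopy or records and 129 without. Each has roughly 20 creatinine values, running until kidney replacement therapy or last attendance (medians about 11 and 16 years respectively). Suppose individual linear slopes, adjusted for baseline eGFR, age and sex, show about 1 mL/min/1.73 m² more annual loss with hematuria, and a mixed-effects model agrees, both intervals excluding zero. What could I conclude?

The obvious reading is that baseline hematuria marks patients who lose kidney function faster, by about 1 mL/min/1.73 m² a year beyond what their baseline eGFR, age and sex predict.

What could undo it is the unequal follow-up, since the hematuria group leaves about five years earlier, perhaps because they are sicker. For that to create the difference, leaving early would have to make their estimated slopes steeper than their real ones, or selectively hide steep declines in the other group.

Neither is likely here. Patients who leave still contribute their own slopes, and roughly 20 values over a decade or more define those well, so a few poor final readings have limited pull. Reaching kidney replacement therapy follows largely from the falling eGFR you have already recorded, and a mixed-effects model accommodates dropout that depends on observed values. Its agreement with the individual slopes also suggests that the result doesn't hinge on how short and long records are weighted. If some patients stopped attending just before an unrecorded deterioration, you would underestimate their decline, and more of that in the hematuria group would shrink the gap. Earlier kidney failure is itself what you would expect from faster loss.

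The straightforward reading therefore holds. You could conclude that, in this cohort, baseline hematuria is associated with faster eGFR decline after adjustment for baseline eGFR, age and sex. The difference amounts to roughly 10 mL/min/1.73 m² over a decade, which is clinically meaningful in a disease where typical annual losses are around 2–4. Report both estimates with their confidence intervals and each group's follow-up, and describe hematuria as a prognostic marker, a claim that doesn't require the bleeding itself to cause the loss.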